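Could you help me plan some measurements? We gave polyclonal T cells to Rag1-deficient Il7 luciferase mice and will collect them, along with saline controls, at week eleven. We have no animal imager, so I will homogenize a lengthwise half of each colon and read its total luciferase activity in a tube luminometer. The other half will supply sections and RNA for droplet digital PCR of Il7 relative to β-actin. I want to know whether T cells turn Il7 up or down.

Be prepared for luciferase to fall while the PCR ratio rises. Total activity reflects producer number times activity per producer, and T cells reverse the epithelial overgrowth caused by surplus IL-7. Your droplet ratio largely hides that shrinkage, since epithelium supplies both transcripts. It can increase because T cells consume IL-7, which seems to release Il7 from repression through the IL-7 receptor.

I would proceed this way:

1. Scale luciferase activity to the whole colon. Dividing by protein would remove much of the size effect.
2. Estimate producer number from epithelial cells per crypt and total crypts.
3. Divide the treated-to-control ratio for luciferase by the same ratio for producers. This rough per-cell value should move in the same direction as Il7/β-actin.
4. Inspect the sections for colitis, because leukocyte β-actin could mask a rise.

Report tissue size and expression as separate answers. The feedback is inferred, and other laboratories have mixed findings, so test it in Rag-deficient hosts lacking the IL-7 receptor. Their Il7 mRNA should start higher and stay level after transfer.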